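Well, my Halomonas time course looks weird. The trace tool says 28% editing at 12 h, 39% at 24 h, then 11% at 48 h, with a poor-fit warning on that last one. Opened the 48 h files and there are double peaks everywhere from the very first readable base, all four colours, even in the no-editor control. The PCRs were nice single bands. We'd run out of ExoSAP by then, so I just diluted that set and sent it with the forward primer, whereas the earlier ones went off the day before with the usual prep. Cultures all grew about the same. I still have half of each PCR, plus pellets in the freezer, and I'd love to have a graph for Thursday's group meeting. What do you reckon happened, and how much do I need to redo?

Skipping ExoSAP is almost certainly the cause. Leftover reverse primer sequences from the other end, overlaying two reads from the start, even in your control. Disregard the 11%, and just resequence the 48 h set.

Clean the saved PCRs, control included, with a spin column, beads or borrowed ExoSAP (37 °C then 80 °C, 15 minutes each), or ask the facility to do it. Send them today with the forward primer. A clean control trace confirms the fix. If it's still mixed, repeat the PCR from the pellets, clean it up and use a fresh aliquot of sequencing primer.

Should the reads miss Thursday, plot 12 and 24 h and mark 48 h as pending.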